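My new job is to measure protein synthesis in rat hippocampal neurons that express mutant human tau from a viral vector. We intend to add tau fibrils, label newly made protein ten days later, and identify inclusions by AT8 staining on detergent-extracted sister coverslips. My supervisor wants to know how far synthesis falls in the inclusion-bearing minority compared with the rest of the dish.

What worries me is "the rest of the dish". In seeded P301S transgenic mouse neurons, cells without inclusions carry diffuse and punctate AT8 that extraction washes away. It isn't established that this impairs them, but if my comparison cells are affected too, I could underestimate the drop. Above all, I need unseeded cultures carrying the same vector.

For rat cells, the hidden staining is something to test. Labs disagree, and viral overexpression can give diffuse phospho-tau without any seeds. I'll stain replicate seeded and unseeded coverslips both ways: extracted, or fixed in 4% paraformaldehyde and permeabilised afterwards. After confirming inclusions, I'll measure AT8 blind in cells lacking them, at identical settings.

If seeding raises the unextracted signal beyond replicate scatter, I'll classify the labelled cells by that stain. If both conditions look equally bright or dim, I'll score only inclusions, using MC1 so that I keep the soluble labelled protein.

Unless neighbours match unseeded neurons in both AT8 and synthesis, I'll report the change against the unseeded cultures.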